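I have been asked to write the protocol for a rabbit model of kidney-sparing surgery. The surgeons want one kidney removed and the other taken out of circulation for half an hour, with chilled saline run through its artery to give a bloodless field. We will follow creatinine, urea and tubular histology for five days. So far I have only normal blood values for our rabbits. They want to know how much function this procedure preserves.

The request assumes that a cold, rinsed kidney must be better off. I cannot assume that. In male rats, half an hour warm and blood-filled is a mild insult, and a cold saline flush can produce a higher creatinine peak and necrosis lasting through day 5. Saline does similar harm at 4 and 15 °C. Histidine-tryptophan-ketoglutarate (HTK) preservation solution does less, and is best at 4 °C. Possibly unbuffered sodium chloride promotes swelling just as the sodium pumps fail.

That evidence is narrow, results from other laboratories are mixed, and rabbits may differ. My protocol has to check it.

First, I will propose HTK at 4 °C as the default flush. I will still need a clamp-only group, because beating saline would not show that HTK beats no flush.

Second, I will randomize rabbits to saline or HTK, each at 4 or 15 °C, to separate fluid from temperature. Alongside these and the clamp-only group go shams and a group with vessel incision and repair but no flush. All ischemic groups get the same 30 minutes.

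Third, I will pilot saline against clamping to estimate the day 1 creatinine difference, d, and standard deviation, s. About 16(s/d)² + 1 animals per group gives 80% power at a two-sided α of 0.05. I will add animals for losses and tissue collection.

Fourth, I will measure creatinine and urea at baseline and on days 1, 3 and 5, with blinded necrosis scoring on those postoperative days. I expect the later sections to be most informative, as unflushed kidneys heal.

Finally, I will verify that shams remain normal and look for recovery in clamp-only animals by day 3. If that recovery is missing, half an hour may not be mild in our rabbits. I will report preserved function relative to clamping alone, and compare the fluids before attributing any poor outcome to the surgeons.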